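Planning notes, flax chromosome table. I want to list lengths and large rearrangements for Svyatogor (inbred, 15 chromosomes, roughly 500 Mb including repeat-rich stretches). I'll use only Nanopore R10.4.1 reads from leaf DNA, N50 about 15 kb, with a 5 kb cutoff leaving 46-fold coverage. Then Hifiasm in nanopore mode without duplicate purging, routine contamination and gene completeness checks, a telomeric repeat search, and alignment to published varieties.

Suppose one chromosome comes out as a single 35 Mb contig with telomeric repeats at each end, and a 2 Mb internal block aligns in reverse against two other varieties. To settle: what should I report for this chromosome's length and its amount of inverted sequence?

Let's start with scale. Dividing 500 Mb among 15 chromosomes gives about 33 Mb each, so a 35 Mb contig with telomeric repeats at both ends fits one whole chromosome. In an inbred line, skipping duplicate purging is reasonable, and leftover haplotypes would usually appear as separate contigs anyway.

Could we have lost length inside it? Reads with a 15 kb N50 cannot span long satellite or ribosomal arrays, so some collapse is possible. But we would need to lose nearly 2 Mb to be off by 5%. Correction at 46-fold coverage lets Hifiasm distinguish slightly different repeat copies, and arrays that defeat it often break the contig. A smaller error is likelier, and a large collapse would show as a pile-up in read depth.

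Could the reversed block be an assembly mistake? We would need long, nearly identical inverted repeats at its boundaries, with the assembler choosing the wrong path through them. That can happen, but nothing here points to it, and megabase inversions between plant varieties are ordinary. Agreement between the other two varieties makes a reference error less likely, provided one was not scaffolded on the other. We can confirm the junctions by looking for existing reads that cross them into unique sequence.

We should report an assembled length of 35 Mb, telomere to telomere, with one inversion of about 2 Mb, or roughly 6% of the chromosome, relative to the two named varieties. The inverted block is already included in the 35 Mb.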